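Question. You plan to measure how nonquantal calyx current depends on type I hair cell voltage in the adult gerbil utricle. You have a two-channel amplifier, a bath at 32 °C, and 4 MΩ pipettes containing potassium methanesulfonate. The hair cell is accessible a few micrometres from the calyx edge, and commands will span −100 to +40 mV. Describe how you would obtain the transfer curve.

Model answer. A transfer curve assumes that the command acts through the first cell, yet here the instrument delivering it lies within reach of the second. If its seal opens, positive commands can carry cations out of the tip and onto that second cell. The output then varies smoothly with voltage even though no synapse is involved.

In young mouse cristae, an unsealed hair cell pipette evokes convincing fast and slow calyx currents, probably by K+ ionophoresis. The gerbil experiment has the same ion and similar geometry, so it is reasonable to suspect that its curve could describe the pipette's output and be mistaken for synaptic gain.

I would therefore record both raw currents and establish that the hair cell is intact during every step family. Each family would include ±10 mV pulses around −100 mV, which should reveal membrane capacity transients. Larger steps should activate nonlinear currents followed by tails. Missing transients and a linear relation through the origin, after offset correction, would disqualify the family.

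I would also give the calyx a +10 mV step. An evoked time constant within about 10% of that step's relaxation, or mirror-image jumps at the start and end of the evoked response, would support an artifact, although these guides may need adjusting for gerbil. Only for validated families would I plot calyx current against hair cell voltage, corrected for series resistance.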